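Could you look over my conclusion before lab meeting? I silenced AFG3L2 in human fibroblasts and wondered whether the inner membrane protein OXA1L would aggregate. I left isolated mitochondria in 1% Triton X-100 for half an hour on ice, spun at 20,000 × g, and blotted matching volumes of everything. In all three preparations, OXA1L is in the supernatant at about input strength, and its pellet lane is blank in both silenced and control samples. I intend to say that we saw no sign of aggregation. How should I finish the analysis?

Go ahead with that conclusion, and quantify the blots you already have.

The time to worry about a gentle Triton extraction is when a membrane protein turns up in the pellet. That signal can include poorly extracted membrane and easily dispersed material, so you would compare lysate halves spun with and without prior sonication before calling it aggregated. Your OXA1L came out completely with detergent alone. There is no pellet signal for sonication to release, so adding it would not change your answer.

For each preparation, measure the input, supernatant and pellet on an exposure within the linear range. Confirm numerically that the fractions account for the input, then divide the pellet signal by the sum of pellet and supernatant. Where the pellet cannot be told from background, report it as below detection. Compare inputs between conditions too, because a protein can become scarcer while remaining soluble.

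On your slide, write: "AFG3L2 silencing produced no detectable Triton-insoluble OXA1L." That wording fits the assay, which would miss assemblies that dissolve in Triton or are too small to sediment.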